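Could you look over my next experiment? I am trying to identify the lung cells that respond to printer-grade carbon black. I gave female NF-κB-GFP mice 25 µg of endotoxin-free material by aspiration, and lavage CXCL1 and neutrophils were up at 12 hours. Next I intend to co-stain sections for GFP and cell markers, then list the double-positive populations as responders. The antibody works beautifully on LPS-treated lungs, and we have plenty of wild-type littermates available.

Use those littermates for qPCR of isolated cells, and make that your deciding measurement. Expect the carbon slides to resemble vehicle slides in every cell type, even though the lungs are inflamed. An antibody that performs well after LPS can still miss a mild response, so your list could come out empty. Low sensitivity is the probable cause, although it is unproven and reporter lines may differ. Staining a few slides alongside the qPCR will show how yours behaves.

Begin by confirming the timing with whole-lung RNA and your lavage readouts. Centre on 12 hours, because Cxcl5 can fade greatly within a day, and include macrophage harvests at 3 and 6 hours. Allow at least four independent preparations for carbon, time-matched vehicle and LPS, treating pooled animals as one.

At harvest, collect lavage and purify its macrophages by sorting or two hours of adherence. Otherwise, neutrophil transcripts can pass for macrophage activation. Perfuse the lungs, digest them with dispase, split the cells by CD45, and clear fibroblasts from the negative fraction. Aim for about 95% type II cells by pro-surfactant protein C staining.

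Your panel should contain Nfkbia, Nfkbiz, Cxcl1, Cxcl2, Cxcl5, Tnf, Il1b and Nos2. Calculate ΔCt = target Ct − mean Ct of Actb and Hprt. Within each population, ΔΔCt = treated ΔCt − vehicle ΔCt. Present both 2^(−ΔCt) and 2^(−ΔΔCt).

List a population as responsive whenever several genes increase reproducibly, even if it is GFP-negative. Macrophages that remain flat at all times but react to LPS have no detectable response, however black they look.

Lastly, compare the induced chemokines with those in lavage. An unexplained whole-lung signal suggests a lost population, and this preparation leaves type I cells untested. You would need DNA-binding or similar evidence to implicate NF-κB itself, and depletion or a cell-specific knockout to establish which cells start the inflammation.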